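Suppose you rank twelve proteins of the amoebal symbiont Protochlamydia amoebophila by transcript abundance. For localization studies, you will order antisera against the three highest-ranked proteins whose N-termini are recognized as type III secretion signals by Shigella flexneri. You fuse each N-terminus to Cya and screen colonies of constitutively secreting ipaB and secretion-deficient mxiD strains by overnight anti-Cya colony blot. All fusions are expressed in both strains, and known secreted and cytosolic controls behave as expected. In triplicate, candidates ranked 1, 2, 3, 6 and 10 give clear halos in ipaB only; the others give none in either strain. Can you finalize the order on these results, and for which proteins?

Your choice depends on whether the halos for candidates 1, 2 and 3 reflect type III secretion, since no result further down the list could displace them.

A fusion made in ipaB but absent from mxiD could mimic secretion dependence, but you found every fusion expressed in both. The ipaB strain might also release more protein nonspecifically during overnight growth, but your cytosolic control would then have produced a halo, and seven expressed fusions gave none either. A particular fusion could be toxic and lyse its host, though that should also show in mxiD. To explain your results by lysis, you would need toxicity specific to both the fusion and the secreting strain, and nothing you describe points to that. The negative fusions also show that Cya is not exported by itself, while agreement across triplicates makes a stray blotting artifact unlikely.

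Shigella may fail to recognize some real Protochlamydia signals, for example those needing a native chaperone. However, your criterion is recognition by Shigella, and all the negatives rank below your top three anyway. Similarly, an N-terminus that works in Shigella does not prove that the full-length protein is secreted inside amoebae, and abundant transcript does not guarantee abundant protein. Those are questions your antisera will help answer, and they do not affect whether a candidate meets your selection rule. Differences in halo size would not change the order either, because you are using secretion as a yes-or-no filter and ranking by transcript abundance.

The risk that an assay artifact has picked the wrong proteins is small, so you can finalize the order for antisera against candidates 1, 2 and 3.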